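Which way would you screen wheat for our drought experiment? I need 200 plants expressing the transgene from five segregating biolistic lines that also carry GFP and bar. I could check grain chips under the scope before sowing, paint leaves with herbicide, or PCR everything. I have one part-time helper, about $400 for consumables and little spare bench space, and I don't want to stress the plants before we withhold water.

Presort grain chips for GFP, then confirm it in the seedlings before potting. Chips show only endosperm expression, and in biolistic wheat a bright endosperm can give a dark seedling, even with a constitutive promoter. Both checks cost almost nothing and remove negatives before they take up bench space. Herbicide painting means growing unwanted plants and injuring leaves, while PCR on everything would stretch your budget and only show that the DNA is present.

Try 20 grains per line against wild type first, to confirm that the signal is clear, chipped grains germinate well and each seedling matches its chip, bright or dark. Allow roughly one dark seedling per ten bright chips, then adjust by line, since many lose almost none and a few lose all and need replacing.

Then screen about 80 per line, which at 3:1 gives 60 positive chips, usually enough for the 40 plants you need. Take a thin slice from the end opposite the embryo, keeping chips and grains in matching 96-well plates. Allow two or three days with your helper. Look at roots and shoots after three days on damp paper and pot the fluorescent seedlings you need.

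Keep dark siblings as controls, chipped the same way. Spend the money on PCR of those controls, since biolistic lines can carry silent copies, and on RT-PCR of three or four positives per line, because GFP does not guarantee that your drought gene is expressed. Sample all groups equally, well before withholding water.

If the chips are hard to score or predict a line poorly, skip them and screen seedlings directly. Either way, the positives will be a mix of hemizygotes and homozygotes, so randomise them across treatments without sorting by brightness.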